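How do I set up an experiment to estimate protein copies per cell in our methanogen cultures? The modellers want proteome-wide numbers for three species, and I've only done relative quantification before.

Use the total protein approach, which works on ordinary label-free data. Each protein's share of total MS intensity approximates its mass fraction. Multiply that by grams of protein per cell and Avogadro's number, then divide by molar mass.

Grow four replicates per species to a defined growth phase, measuring cell counts and total protein from the same harvest. Wash away sulfide, which disturbs BCA, and confirm lysis microscopically, especially for pseudomurein-walled species. Disperse aggregates before counting, since counting errors affect every value.

Tell the modellers to expect roughly two- to threefold uncertainty, with membrane proteins underestimated, and that undetected doesn't mean zero. For external calibration, use iBAQ with spiked UPS2, or heavy peptides for crucial enzymes. Methyl-coenzyme M reductase should rank near the top.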